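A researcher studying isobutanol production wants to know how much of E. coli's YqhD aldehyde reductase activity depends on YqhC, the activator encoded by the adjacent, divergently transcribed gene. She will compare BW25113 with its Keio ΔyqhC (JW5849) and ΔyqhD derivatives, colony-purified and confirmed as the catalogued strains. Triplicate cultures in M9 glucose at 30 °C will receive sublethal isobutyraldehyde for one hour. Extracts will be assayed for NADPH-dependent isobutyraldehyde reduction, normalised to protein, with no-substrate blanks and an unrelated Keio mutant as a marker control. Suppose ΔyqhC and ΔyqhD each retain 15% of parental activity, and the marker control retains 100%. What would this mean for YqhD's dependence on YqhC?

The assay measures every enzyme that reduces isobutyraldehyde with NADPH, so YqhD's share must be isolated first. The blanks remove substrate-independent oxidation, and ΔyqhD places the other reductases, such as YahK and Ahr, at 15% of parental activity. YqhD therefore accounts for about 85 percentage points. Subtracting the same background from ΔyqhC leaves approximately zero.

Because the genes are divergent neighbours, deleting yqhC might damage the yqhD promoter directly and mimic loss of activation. Do any of her controls exclude that? Triplicates repeat the same lesion, the marker control sits elsewhere, and a correctly catalogued strain still lacks whatever lay between its construction primers. That is enough to leave the result ambiguous. The further fact comes from limited experimental evidence on JW5849 and could not be inferred from these numbers: its deletion takes out the start of yqhD as well. It should therefore fall to background however much or little YqhC matters.

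She should report the 15% as the phenotype of a combined disruption, with dependence still unmeasured. Sequencing both cassette junctions will show the overlap. YqhC may well be important, but estimating its share requires a new deletion confined within yqhC, assayed beside the parent and ΔyqhD.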